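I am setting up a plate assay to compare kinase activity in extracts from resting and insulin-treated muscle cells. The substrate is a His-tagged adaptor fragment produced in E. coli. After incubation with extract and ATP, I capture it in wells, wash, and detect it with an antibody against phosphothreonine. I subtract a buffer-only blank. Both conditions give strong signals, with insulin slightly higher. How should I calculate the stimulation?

An antibody reports the phosphothreonine present, whenever it was made. That includes any formed inside E. coli, which can phosphorylate even a fragment lacking a kinase domain. Your buffer blank misses this contribution, and a background shared by both conditions pulls their ratio toward one. There is too little evidence to predict its size for your protein.

Start by reading equal amounts of mock-treated and phosphatase-treated substrate, with no extract. A drop after treatment indicates existing phosphate. In that case, incubate the stock with untagged alkaline phosphatase until the signal levels off, unless your kinase depends on priming. Recover the fragment on Ni-NTA so that no phosphatase enters the assay, exchange it into kinase buffer free of phosphate and EDTA, and read it again.

Use that single batch throughout. For each extract, include a complete reaction stopped immediately, and keep all readings within the linear range. Calculate net signal = final signal − time-zero signal. Report both net signals, and divide insulin by resting only if the resting gain is clearly above noise.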